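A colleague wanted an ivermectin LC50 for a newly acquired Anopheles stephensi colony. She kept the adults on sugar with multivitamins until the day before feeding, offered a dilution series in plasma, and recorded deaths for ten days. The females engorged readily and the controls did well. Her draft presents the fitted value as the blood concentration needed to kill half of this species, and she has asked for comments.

Repeat the assay in fresh whole blood before reporting that value. Relative to blood, plasma weakens ivermectin's effect in An. dirus yet strengthens it in An. minimus. You therefore cannot infer even the sign of the error for An. stephensi, and healthy controls cannot reveal it.

For the repeat, stop vitamins 48 hours after emergence and continue with 10% sucrose. This appears to keep background deaths low while avoiding most of the LC50 rise that extended supplementation causes in An. dirus. Verify it for your species with sucrose-only females from the same cohort.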